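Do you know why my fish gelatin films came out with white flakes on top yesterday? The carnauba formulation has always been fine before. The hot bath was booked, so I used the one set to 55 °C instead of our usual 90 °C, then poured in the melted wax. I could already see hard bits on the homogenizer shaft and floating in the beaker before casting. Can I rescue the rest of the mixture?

The flakes are almost certainly carnauba that froze before it could emulsify. It melts at about 82 to 86 °C, so it solidified on meeting your 55 °C solution.

You can probably rescue it, provided it was refrigerated. Cover it and heat in the 90 °C bath until the mixture itself passes 86 °C and every bit has melted. Preheat the homogenizer shaft in hot water, homogenize as usual and cast one test dish. Keep the heating brief, because prolonged heat weakens gelatin.

Make a fresh batch if it sat warm overnight or the test film is weak or flaky. I'd also remake it for reported measurements, since wax left on the shaft has changed the composition. If the bath is booked again, a pan of water on a hotplate will do.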